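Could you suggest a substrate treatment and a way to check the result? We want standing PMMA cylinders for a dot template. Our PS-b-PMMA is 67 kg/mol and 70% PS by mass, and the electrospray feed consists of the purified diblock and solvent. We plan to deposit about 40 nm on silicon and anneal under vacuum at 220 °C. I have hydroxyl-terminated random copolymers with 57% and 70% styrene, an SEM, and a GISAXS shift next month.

Graft the 70% styrene brush. That is the usual composition for standing PMMA cylinders upright, and it applies to your film.

The rule becomes unreliable when a large share of the film is homopolymer of about 1 kg/mol. Such chains probably collect at the substrate, and cylinders can then lie flat on this very brush. Your feed contains only diblock and solvent, so that cause is absent. Proceed as usual.

1. Clean the silicon with oxygen plasma, coat it with the random copolymer, and bake according to your grafting procedure. Rinse thoroughly with toluene to remove unattached chains.

2. Deposit your 40 nm film, along with slightly thinner and thicker ones. Orientation in thin films also depends on thickness, so measure each by ellipsometry.

3. Anneal at 220 °C as planned. PS and PMMA have similar surface energies at this temperature, which helps vertical domains reach the top surface.

4. On a spare piece, remove the PMMA with ultraviolet exposure and acetic acid, then image it by SEM. Look for hexagonally packed holes. Stripes indicate patches of lying cylinders.

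5. Collect GISAXS on an unetched piece. Standing cylinders should give vertical streaks at in-plane positions q*, √3q* and 2q*, where q* is the primary peak, although higher orders may be weak. The row spacing is 2π/q*, and the distance between cylinder centers is 4π/(√3q*).

6. Cleave an etched piece and confirm that the holes extend down to the brush, since pattern transfer depends on that.

If you find mixed orientations, examine brush coverage, film thickness and annealing time first. Save the 57% material for a lamellar diblock.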